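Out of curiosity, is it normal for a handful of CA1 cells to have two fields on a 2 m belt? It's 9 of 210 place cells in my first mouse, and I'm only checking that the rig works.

Yes, that's completely normal. CA1 cells can have more than one field on a 2 m belt, and 9 of 210, about 4%, is if anything on the low side. The fraction depends a good deal on your cues and how strictly you define a field.

Finding 210 place cells in your first mouse is a good sign that the rig works. If their fields repeat from lap to lap and cover the belt, carry on with the next mouse.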